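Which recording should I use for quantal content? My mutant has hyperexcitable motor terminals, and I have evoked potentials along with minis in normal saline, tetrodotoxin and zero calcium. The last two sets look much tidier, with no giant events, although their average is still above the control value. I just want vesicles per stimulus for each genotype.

Trust none of those mini averages yet. Even without giants, minis may contain several vesicles, making you underestimate release. Instead, omit tetrodotoxin and lower calcium, separately for each genotype, until about 80% of suprathreshold stimuli fail. Most successes are then single vesicles. Collect about 100 and take the first amplitude peak above the failures as quantal size. Divide your working-calcium response, corrected for nonlinear summation, by that value. The multivesicular explanation has only indirect support, so check that the peak stays fixed at still lower calcium and compare it with control minis.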